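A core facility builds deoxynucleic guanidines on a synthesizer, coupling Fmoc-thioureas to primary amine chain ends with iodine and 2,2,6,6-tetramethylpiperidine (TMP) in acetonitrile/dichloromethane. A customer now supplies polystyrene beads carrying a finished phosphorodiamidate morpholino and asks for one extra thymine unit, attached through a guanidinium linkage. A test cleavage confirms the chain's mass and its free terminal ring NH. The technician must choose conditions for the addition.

**1. Will the facility's routine reagents suit this chain end?**

They will suit it poorly. The terminal amine is now secondary, and TMP, itself a secondary amine, rivals it for the carbodiimide formed from the thiourea. Steric bulk does not prevent this, so TMP adducts are the principal side products. The primary amine jobs can stay as they are.

**2. Which base should be used, and should it be limited to protect Fmoc?**

Use N-ethylmorpholine liberally. As a mild tertiary amine, it makes no lasting guanidine adduct, and a large excess lifts the yield without deprotection. Merely diluting TMP would keep the rival present. The optimum for this substrate is unknown, so test about 5, 10 and 20 equivalents per thiourea and choose where the yield flattens.

**3. How should the addition be run and verified?**

Swell the beads in dry dichloromethane, which also dissolves the monomer. Add iodine, N-ethylmorpholine and finally thiourea at room temperature. Work by hand, since sulfur can clog the lines. Cleave a sample and look for chain + thiourea − 33.99 Da, subtracting any protecting groups removed.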